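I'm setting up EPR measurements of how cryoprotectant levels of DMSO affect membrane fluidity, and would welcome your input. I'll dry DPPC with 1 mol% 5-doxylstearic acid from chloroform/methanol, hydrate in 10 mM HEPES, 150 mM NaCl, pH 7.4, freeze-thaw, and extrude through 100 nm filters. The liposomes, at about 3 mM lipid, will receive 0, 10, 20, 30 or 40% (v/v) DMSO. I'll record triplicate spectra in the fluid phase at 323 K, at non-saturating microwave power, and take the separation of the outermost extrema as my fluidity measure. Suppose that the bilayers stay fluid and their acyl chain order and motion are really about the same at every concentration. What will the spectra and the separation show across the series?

Let's work out where the probe sits. At 3 mM, lipid occupies only about 0.2% of the sample volume. With a rough partition coefficient of 10,000 to 100,000, we have 20 to 200 bound probes for each free one. But this is a single-chain, partly ionised fatty acid that exchanges readily, and DMSO makes the solution a much better solvent for it. If 40% DMSO weakens partitioning by a plausible ten- to a hundredfold, the free fraction could reach tens of percent.

How much would we notice? Derivative height varies inversely with linewidth squared, so free lines four times narrower are about sixteen times taller per spin. Even a few percent becomes conspicuous.

Now we place the lines. The membrane's outer extrema should be roughly 45–50 G apart, while the free triplet spans about 31–32 G. The sharp lines therefore fall inside the broad features, which weaken and become harder to locate. Picking the dominant outer peaks would give an abrupt narrowing that looks like fluidisation.

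So we should expect composite spectra, with a sharp triplet growing with DMSO and probably prominent or dominant by 30–40%. The true membrane separation stays about constant wherever we can resolve it, but the apparent value may collapse towards 32 G with no change in fluidity. We should record lipid-free probe at each DMSO level and subtract or fit that component. Better still, we can use a 5-doxyl phosphatidylcholine, whose two chains keep it in the bilayer, and raise the lipid concentration.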